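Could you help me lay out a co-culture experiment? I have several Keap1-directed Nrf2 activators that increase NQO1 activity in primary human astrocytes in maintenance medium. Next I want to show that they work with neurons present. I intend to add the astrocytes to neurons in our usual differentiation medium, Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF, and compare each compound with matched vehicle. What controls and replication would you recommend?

Test the medium before committing to replicate numbers. Your differentiation medium can itself raise astrocytic Nrf2 activity to an apparent ceiling. As planned, expect even good activators to give about 1-fold over vehicle, or slightly less. Matched controls share the elevated baseline and so conceal it, and replication cannot recover a response that has no room to occur.

1. Seed astrocytes alone at the intended co-culture density. Compare maintenance medium, your differentiation medium and Neurobasal with B-27, for as long as the real experiment would expose them.
2. Give each group vehicle or a reference activator, either 10 nM CDDO-Me or 40 µM dimethyl fumarate. Measure NQO1 after about 30 hours, diluting any lysate that exceeds the linear range.
3. Calculate the baseline shift, B = test-medium vehicle / maintenance vehicle, and the induction in each medium, F = treated / vehicle. With a fixed ceiling, F is roughly maintenance F divided by B. High B with F near 1 points to saturation.
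4. Because NQO1 has other regulators, verify that Nrf2 siRNA removes the baseline rise and non-targeting siRNA leaves it.
5. If you find saturation, replace the base. Dropping supplements is unlikely to help, since the rise occurs without cAMP, GDNF or neurons, and neither tetracycline nor N-2 has been implicated. The responsible ingredient is unknown.
6. Take forward a medium with B near 1 and intact F. Confirm neuronal differentiation and induction in co-culture, then calculate replication from that effect and its variance.

The evidence is limited to NQO1 activity and one astrocyte source. Neurobasal with B-27 is the best-supported option, but only for astrocytes alone and with 20 mM added KCl, so the last step matters. Standard DMEM/F12 with N-2 is a fallback that appears to leave the baseline alone, though you would need to establish drug responsiveness in it.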